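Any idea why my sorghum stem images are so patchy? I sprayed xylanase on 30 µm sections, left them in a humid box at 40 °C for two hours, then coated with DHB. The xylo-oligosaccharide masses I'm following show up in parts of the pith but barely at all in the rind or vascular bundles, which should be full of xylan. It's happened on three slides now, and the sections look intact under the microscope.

Most likely the xylanase can't reach its substrate, because rind and bundle xylan is shielded by lignin, ferulate cross-links and acetylation. I'd try these on adjacent sections:

- To improve access, pretreat with 0.1 M NaOH for 30 to 60 minutes, rinse to neutrality and digest. Use adhesive slides, and follow deacetylated masses, since alkali strips esters.
- To check for suppression or poor DHB coverage, spray on an oligosaccharide standard. If it also dims over the rind, wash with 70% ethanol before digestion and normalise to the standard.
- Patchiness within the pith suggests uneven wetting, so use more, lighter enzyme passes and prewarm the box.

Phloroglucinol staining will quickly show whether the blank areas match lignin. If they resist pretreatment, dissect them and measure xylose after acid hydrolysis.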